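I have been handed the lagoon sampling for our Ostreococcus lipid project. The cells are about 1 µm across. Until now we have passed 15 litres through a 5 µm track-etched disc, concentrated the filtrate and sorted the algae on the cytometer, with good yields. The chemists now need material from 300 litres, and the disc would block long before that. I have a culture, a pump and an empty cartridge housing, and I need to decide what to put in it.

Ordinarily I would order a 5 or 10 µm cartridge, but that treats the rating as a promise about what passes, when it only describes what is stopped. Our disc has discrete holes. A cartridge has layers of fibres that can snag far smaller cells. Even at 20 µm, pleated or not, I could lose a third to a half of my algae.

I will therefore begin with 35 µm pleated polypropylene, which may pass them about as well as the disc. The support for that rating is slim and concerns another organism, so the bulk order must wait.

First I will pump diluted culture through the entire rig at field flow, making replicate runs with each filter. Recovery is the cytometer count per millilitre times volume in the concentrate, divided by the same product for the feed. Dividing cartridge recovery by disc recovery takes out the concentrator's share of the loss. I want a ratio near one, and will go coarser if it is clearly lower.

Then I will repeat with 300 litres from the lagoon, since trapped debris may alter retention. The sorter can reject the extra plankton.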